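Two nicks in yeast DNA, one on either side of a run of repeated genes, can prompt the cell to add copies. Making both nicks highly efficient can reduce the gain or abolish it, possibly because the two ends break together and repair fails.

In premixed magnesium phosphate cement, grinding the powder very fine can almost eliminate the desired mineral, struvite. A less hydrated mineral replaces it, probably because water penetrates poorly. The mechanisms are unrelated, but both attempts to encourage a product end up suppressing it.

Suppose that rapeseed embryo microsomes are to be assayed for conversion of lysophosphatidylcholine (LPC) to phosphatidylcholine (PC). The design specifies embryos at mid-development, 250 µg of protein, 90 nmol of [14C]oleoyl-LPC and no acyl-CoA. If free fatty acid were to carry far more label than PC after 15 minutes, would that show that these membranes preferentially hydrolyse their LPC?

A preference is being inferred under strong forcing, which can itself select the outcome. The LPC load parallels the efficient nicks and fine powder, and PC is the product at risk. Safflower microsomes favour transacylation near their native LPC content, about 14 nmol/mg, but can favour hydrolysis at a large excess. Neither the threshold nor the reason is known, and support is limited. At 360 nmol/mg, one should suspect that rapeseed's apparent preference was imposed by the assay.

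The dose should follow the measured pool. If rapeseed proved to hold 12 nmol/mg, each tube would contain 3 nmol and should receive about 3 nmol more. Testing 1.5, 3, 6 and 15 nmol should show whether the balance moves. Add diacylglycerol counts to those of PC, its probable precursor, and at the matched dose calculate amounts using half the stock specific activity.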